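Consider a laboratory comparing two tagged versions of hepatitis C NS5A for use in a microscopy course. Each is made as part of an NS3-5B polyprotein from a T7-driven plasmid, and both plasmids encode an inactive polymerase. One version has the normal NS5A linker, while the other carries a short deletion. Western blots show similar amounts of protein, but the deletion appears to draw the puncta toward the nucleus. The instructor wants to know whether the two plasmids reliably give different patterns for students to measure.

A direct comparison of the two plasmids answers this question. More elaborate controls are needed when a mutant replicon copies itself less efficiently than wild type, because reduced replication may change the image by itself. In that case, the mutant is imaged beside unrelated mutants with equally reduced replication and protein levels. Here both polymerases are inactive, and the question concerns only the plasmids. No difference in replication exists to explain the pattern, so the ordinary procedure applies.

1. Transfect the plasmids in parallel into the same batch of T7-expressing cells, using equal amounts of DNA and equal seeding densities. Include mock-transfected cells to establish background.

2. Fix all samples at the same time. Confirm that confluence and protein levels remain comparable.

3. Label NS5A and the nuclei, and acquire every image with the same microscope settings.

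4. Choose positive cells at random, preferably with the sample names concealed. Apply one set of detection thresholds throughout.

5. Measure the shortest distance from each punctum to the nuclear outline, and calculate a median for each cell. Record the number of puncta separately, since having fewer puncta does not mean that they have moved.

6. Repeat with independent transfections, and compare the constructs using the experiments as replicates. Puncta within a single cell are not independent observations.

If the deletion consistently gives shorter distances, it alters localization in this expression system and the pair will suit the course. If it does not, report that no difference was detectable in this system.

Neither outcome predicts localization during replication, which would require its own experiment. Reports of NS5A distribution also vary between laboratories and expression systems. The instructor should therefore check the result with the cells and plasmids that the class will actually use.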